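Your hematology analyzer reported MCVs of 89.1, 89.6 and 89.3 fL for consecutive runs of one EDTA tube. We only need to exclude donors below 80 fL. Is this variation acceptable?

Yes, that variation is acceptable. Your runs average 89.3 fL with a coefficient of variation of about 0.3%, comfortably within the 1% or so expected for MCV repeatability. The spread is only 0.5 fL and the donor is more than 9 fL above your cutoff, so they clearly pass.

One run per donor is enough if the daily controls are in range, with a repeat for anyone within about 2 fL of 80. Measure on the day of collection, ideally within six hours, because red cells swell during storage and a borderline donor could pass after a night on the bench.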